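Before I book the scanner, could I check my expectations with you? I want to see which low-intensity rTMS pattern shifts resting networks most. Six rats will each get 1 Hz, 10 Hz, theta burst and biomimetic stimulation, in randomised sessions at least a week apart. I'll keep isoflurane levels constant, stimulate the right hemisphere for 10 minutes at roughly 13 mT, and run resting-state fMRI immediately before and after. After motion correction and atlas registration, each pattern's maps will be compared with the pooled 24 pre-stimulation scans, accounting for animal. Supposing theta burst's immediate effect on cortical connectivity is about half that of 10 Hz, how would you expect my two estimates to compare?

Each pattern is tested in the same animals, at constant anaesthetic concentration and against a common reference, so the estimates should be on the same scale. If their ranking proved wrong despite clean motion and registration checks, the unseen cause would most plausibly lie in that reference.

Carryover is one candidate, because a lasting effect could alter later baselines. To reverse a twofold difference, it would have to remain a substantial fraction of the immediate effect after a week and fall unevenly across patterns. That is unlikely after one ten-minute session at 13 mT, whose effects should largely fade within hours to days. Randomised order further limits systematic bias, and the pre-stimulation scans allow a check against the preceding treatment.

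Another candidate is drift under anaesthesia, since every post-stimulation scan comes later than its baseline. This would add a shared component to both estimates, potentially shifting their ratio while largely cancelling in their difference. It would need to approach the theta burst effect to distort the ratio badly, which is not the likeliest outcome over so short an interval at a settled isoflurane level.

The theta burst estimate should therefore come out smaller than the 10 Hz estimate, at roughly half its size, with appreciable scatter from six rats. The comparison should use connectivity effect sizes in the same cortical regions. On thresholded maps, theta burst may show far fewer than half as many voxels, or none, simply because a weaker effect crosses the threshold less often.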